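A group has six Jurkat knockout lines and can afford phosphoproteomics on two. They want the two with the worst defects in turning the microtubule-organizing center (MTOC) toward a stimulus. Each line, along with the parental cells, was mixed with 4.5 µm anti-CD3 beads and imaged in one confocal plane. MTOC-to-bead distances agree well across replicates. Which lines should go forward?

Jurkat cells can efficiently engulf anti-CD3 beads, so a short distance can come from either a surface synapse or a bead inside the cell.

Let f be the fraction of scored cells with an internal bead. Let p and q be the probabilities of a short distance for external and internal beads. The observed score is then

S = (1 − f)p + fq.

The ranking needs p, but the second term can be large. Ignoring the nucleus, a random point in a 10–12 µm cell lies within 2 µm of an external bead's surface roughly 3–5% of the time. With the bead just inside, that becomes 20–40%. A knockout that merely reduces uptake could therefore lower S in every replicate and be chosen wrongly.

A flat stimulus makes f zero, so rank the lines this way:

1. Coat glass chambers with 25 µg/ml anti-mouse IgG for one hour at 37°C.
2. Incubate cells with 1 µg/ml mouse anti-CD3 for 20 minutes on ice.
3. Plate for 15 minutes at 37°C, then fix with warm 4% paraformaldehyde.
4. Stain with phalloidin and rabbit anti-tubulin, avoiding anti-mouse secondaries, which would bind the stimulating antibody.
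5. Collect z-stacks of random fields at about 0.2 µm steps. Score every cell, reaching at least 70 per line.
6. Count MTOCs that are both centered and at the glass in xz and yz views.
7. Set any cutoff from cells on a non-activating adhesive surface. Also report MTOC height divided by cell height, because spreading flattens cells.

Send forward the two lines most impaired relative to the parent.

Jurkat uptake is known only qualitatively, and the resulting bias is unmeasured. You can estimate f in each line from z-stacks with a membrane marker. If uptake proves rare in all of them, a ranking based on external beads remains usable.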